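On the floor of a transwell plate, beneath the porous insert, there may lie cells that nobody counts. They crossed the membrane during a long migration assay and then fell off. Because only cells clinging to the underside are scored, crossing is underestimated, most severely for treatments that loosen attachment.

The difficulty is general. When the chance of being collected differs among the things under study, the collection overrepresents those that stay put.

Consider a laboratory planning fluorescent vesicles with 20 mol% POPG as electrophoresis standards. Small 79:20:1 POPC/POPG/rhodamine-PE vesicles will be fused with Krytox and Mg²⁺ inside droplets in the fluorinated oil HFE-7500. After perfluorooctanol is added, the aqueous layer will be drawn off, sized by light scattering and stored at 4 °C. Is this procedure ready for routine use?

The aqueous layer, like the membrane's underside, is the only place examined, while the oil is the neglected well floor. There is specific reason for suspicion. In DOPC/DOPG vesicles fused in FC-40, DOPC and rhodamine-PE are retained about a third as well as DOPG, probably through partitioning into oil. The DOPG fraction can more than double, making the zeta potential more negative. If these lipids behave similarly, the standards will carry more charge than their label implies.

Fallen cells can be counted and added back to a total, but accounting for lost lipid does not repair a vesicle. The recipe itself may have to change.

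Analyse a pilot and its starting mix by LC-MS with internal standards, since retentions cannot be borrowed from another formulation. Divide each lipid's final signal by its initial one, and normalise to POPG. Divide each target fraction by this retention, rescale to 100%, and verify the resulting vesicles' composition before issuing them.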